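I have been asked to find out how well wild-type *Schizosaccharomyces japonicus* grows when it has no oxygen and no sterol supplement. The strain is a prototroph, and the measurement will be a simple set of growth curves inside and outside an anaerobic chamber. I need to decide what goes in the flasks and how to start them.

The natural first move is to put an aerobic starter into Edinburgh Minimal Medium (EMM) and watch. That could fool me twice. Early divisions prove little, since even oxygen-dependent *S. pombe* makes a few. A flat curve could also mislead, because this species does grow anaerobically, but labs disagree on whether it does so in EMM. Why they disagree is an open question.

So I'll pilot at my working temperature. Aerobic overnights go into the same medium, purged of oxygen, and those precultures seed replicates as exponential phase ends. I'll run EMM and yeast extract with supplements (YES), passage live *S. pombe* anaerobically in both, and add aerobic EMM.

If *S. pombe* won't stop, I check for oxygen and redo it. If *S. japonicus* fails beyond anaerobic EMM, I inspect strain, media and setup. With sound controls, sustained growth means EMM stays. If anaerobic EMM alone fails, preculture included, I'll collect my curves in YES, which works without oxygen at 30 °C and suits a question that needs no defined medium.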